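A slice of mouse lung, soaked in formalin and embedded in hot wax, can still glow with the fluorescent protein its cells made. People spend two days on antibody staining because they assume it can't. Probably the protein is so plentiful that a surviving fraction is enough.

Or take the algae that live in corals. Formalin kills them all, so a live-or-dead stain sounds absurd. Yet cells that were alive when fixed reportedly still exclude trypan blue, and we don't know why. In both cases, the thing we read outlasts the living specimen.

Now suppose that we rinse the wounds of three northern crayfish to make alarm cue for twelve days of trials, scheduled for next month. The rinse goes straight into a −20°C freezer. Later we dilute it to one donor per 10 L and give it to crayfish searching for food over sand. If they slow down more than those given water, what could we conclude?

You might distrust the result because the material has been through something supposedly ruinous. But put the freezer where the formalin was, and the crayfish where the microscope was. The animal needs only enough of whatever it recognizes. Dismiss its response, and you go back to twelve daily donors, each confounded with a day.

We could conclude that this batch still carries alarm activity, as such rinse can after about a month. We couldn't claim that it lost none, or explain its survival. And since other labs get mixed results, check each batch you make. Pool three donors, freeze daily portions at once, and thaw each only once. Dilute to one donor per liter for a safety margin, give 20 mL per 10 L within 3.5 hours, and keep water controls running to the last day.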